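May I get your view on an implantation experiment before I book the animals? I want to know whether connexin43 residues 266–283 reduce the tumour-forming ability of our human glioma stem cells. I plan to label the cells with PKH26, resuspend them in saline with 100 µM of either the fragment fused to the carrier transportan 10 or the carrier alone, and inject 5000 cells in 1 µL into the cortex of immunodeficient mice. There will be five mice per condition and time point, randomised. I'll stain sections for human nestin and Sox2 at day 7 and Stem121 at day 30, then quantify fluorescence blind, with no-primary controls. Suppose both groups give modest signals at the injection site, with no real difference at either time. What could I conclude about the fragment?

If this experiment gave me a false negative despite randomisation, blinding and clean no-primary sections, I would look for something that happened to both groups before injection. The obvious shared step is suspension in 100 µM transportan 10.

Transportan 10 is an amphipathic, mastoparan-derived peptide that disrupts membranes, typically causing leakage and toxicity from roughly 10–20 µM. It cannot be assumed to tolerate the concentrations used with gentler carriers such as TAT. Here it is several times above that range, in saline with no serum to bind it. Could the cells soak it up harmlessly? One microlitre holds 100 pmol, or about ten billion molecules per cell, which probably exceeds the number of lipids in each plasma membrane. Damage would take minutes, so dilution in the brain would come too late. The cargo might alter the fusion's toxicity, but I would expect substantial killing in both tubes.

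Would I notice afterwards? PKH26 remains in membrane debris and passes to host phagocytes, so it could mark a convincing injection site even if most cells had died. A few survivors could supply modest nestin, Sox2 and Stem121 signals. No-primary controls only assess staining background, and without a peptide-free group I cannot tell how well healthy cells would have grown.

I could therefore conclude essentially nothing about the fragment. The likeliest reading is that the carrier damaged both inocula, leaving little tumour-forming capacity to reduce. Before booking animals, I would hold cells in each exact injection mixture for the longest expected delay, pass them through the needle, and measure dye exclusion and sphere regrowth against saline alone. I would then use a concentration at which the carrier is harmless but still delivers, probably low micromolar, or switch to a validated TAT fusion. I would also add a saline-only arm to establish normal engraftment.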